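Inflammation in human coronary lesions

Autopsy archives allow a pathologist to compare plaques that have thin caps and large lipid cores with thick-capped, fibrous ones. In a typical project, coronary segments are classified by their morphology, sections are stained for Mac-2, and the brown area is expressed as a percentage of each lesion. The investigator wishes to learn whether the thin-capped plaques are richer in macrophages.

A marker can rank lesions fairly only if it detects a similar share of the cells in each. Mac-2, or galectin-3, is unlikely to do so here. Expect it to miss a substantial minority of coronary macrophages overall, and more in unstable lesions, which can flatten the difference being sought. Medication may matter too, since statins raise the labelled share in animals.

Measure the total with CD68 instead. Label three to five sections per lesion for CD68, galectin-3 and nuclei, and score each plaque from edge to edge. Report separately the fraction f of CD68-positive cells that also carry galectin-3. To cross-check, multiply the thin-to-thick-capped Mac-2 ratio by f(thick)/f(thin), which should roughly reproduce the CD68 ratio. Human evidence is sparse, so determine f in your own specimens.

Smooth muscle cells can also express CD68. An actin co-stain reveals some of them, but misses those that have lost actin. Judgements of stability additionally need collagen, smooth muscle and necrotic core measurements. Where only Mac-2 slides survive, report Mac-2-positive area and leave total macrophage content undetermined.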